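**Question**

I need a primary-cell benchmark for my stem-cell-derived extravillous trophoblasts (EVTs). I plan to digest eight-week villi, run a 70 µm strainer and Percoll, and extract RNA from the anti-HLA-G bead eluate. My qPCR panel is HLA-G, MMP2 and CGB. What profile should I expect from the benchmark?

**Best answer**

Your standard gets its identity from a single protein, and proteins often turn up outside the place they are famous for. Signal from elsewhere then gets misread. People checking mitochondrial preparations meet this with the "nuclear" marker c-Jun, which in some cells is mitochondrial too and makes good preparations fail inspection.

Your beads will also bring down multinucleated fragments of syncytiotrophoblast, despite the strainer and gradient. These stain weakly for HLA-G, though it isn't settled how much is binding and how much is trapping. Expect HLA-G and MMP2, plus more CGB than EVTs alone would give. Perfectly good cultures could look deficient beside that.

Before extracting, keep the eluate on ice and view some with Hoechst. EVTs are small with one nucleus, whereas fragments span roughly 25–80 µm and contain several. Spread the suspension thinly and micropipette the two into separate tubes. Use the small cells as your benchmark, after confirming that their CGB is far below that of the fragments.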